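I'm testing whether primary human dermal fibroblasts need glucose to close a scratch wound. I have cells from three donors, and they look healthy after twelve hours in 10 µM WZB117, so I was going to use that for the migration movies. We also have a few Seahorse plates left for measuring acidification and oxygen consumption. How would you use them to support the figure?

Use them to find out whether any dose blocks glycolysis while sparing respiration. Healthy-looking cells can still be respiring poorly. WZB117 can cut oxygen consumption (OCR) in activated human CD4+ T cells from 1 µM, though abolishing glycolysis takes around 100 µM. Findings differ among labs, and fibroblasts need their own test.

Take baselines in glucose-free medium with glutamine. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and watch for 25 minutes. Any OCR loss now is unrelated to glucose import. Add glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to verify that the acidification is glycolytic.

Using time-matched wells, calculate inhibition as 1 − (acidification rise with drug/rise with vehicle). For retained respiration, divide pre-glucose OCR by baseline, then by vehicle's equivalent ratio.

Keep a dose only if inhibition is strong and respiration and viability stay within vehicle variation across donors. Confirm it over twelve hours in your scratch medium. Quite possibly none will qualify. In that case, film migration with glucose withdrawn and added back.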